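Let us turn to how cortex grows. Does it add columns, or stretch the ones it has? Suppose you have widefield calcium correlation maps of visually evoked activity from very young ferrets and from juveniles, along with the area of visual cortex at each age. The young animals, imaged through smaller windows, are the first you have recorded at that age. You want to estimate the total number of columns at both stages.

The standard route is to fit wavelets and divide cortical area by spacing squared. Its weakness is that the fit supplies a spacing even for a sheet of cortex that lights up all at once, apparently by responding to the outline you drew. You would then be counting columns from the shape of your window.

Before dividing anything, therefore, replace the pixels within each animal's outline with a single value and rerun the unchanged analysis. Where the code removes the mean, substitute a noise-matched, nonrepeating decay. Within each age, compare real and artificial wavelengths by a paired test across animals, giving both values and the confidence interval of the gap. Then crop clearly patchy juvenile maps with the young animals' outlines, to see whether a known spacing survives such small windows.

You may compare counts once both ages show repeating patches and differ from their artificial maps. If the young group fails, these data cannot decide between adding and stretching. Those animals may still have modules, and their spontaneous activity would be worth examining.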